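A gene whose raw count stays flat as sequencing libraries get larger will appear to decline once counts are divided by library size. Scaling assumes that every gene rises in proportion to total reads, and genes that don't can acquire false correlations with one another.

On exon arrays, splicing is scored as an exon's change minus its gene's change. When IterPLIER summarises genes and PLIER summarises exons, gene changes are exaggerated, probably through a preference for bright probes, and false splicing appears. Both methods expect two quantities to move together when they don't.

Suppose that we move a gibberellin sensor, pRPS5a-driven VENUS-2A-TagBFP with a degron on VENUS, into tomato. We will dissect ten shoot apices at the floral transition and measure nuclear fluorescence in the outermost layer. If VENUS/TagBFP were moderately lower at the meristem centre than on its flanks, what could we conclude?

The readout depends on one signal cancelling unwanted variation in another. Wherever cancellation is incomplete, the remainder resembles a finding.

| Part | Sequencing | Exon array | Meristem |
|---|---|---|---|
| Signal | Gene count | Exon change | VENUS |
| Reference | Library size | Gene change | TagBFP |
| Possible false finding | Co-regulation | Splicing | Central signalling peak |

These cases share a logic, with no known common mechanism, and recalculating the sensor data alone can't separate artefact from hormone response.

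In Arabidopsis inflorescence meristems, this design gives a lower central ratio even without a degron, for unknown reasons, and can overestimate stem-cell signalling. In tomato that is only a suspicion, so leave the dip's meaning open. Make a nondegradable tomato line with the same promoter, fluorophores, linker and localisation, and map it under identical conditions. It should show whether the baseline is flat. Conclude that central signalling is higher only if the sensor's centre/periphery ratio falls convincingly below the control's, with plants from both lines bootstrapped for a confidence interval.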